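Let a population multiply while some members carry a load, and it fills with those that travel light. Take yeast in which a mobile element has jumped and left a heritable marker. The marked cells become rarer with further doublings, probably because the element's activity exacts a price. Harvest late, and you underestimate the jumping.

Or take T cells carrying an HIV reporter. Those expressing viral genes are probably outgrown, while silent copies persist. Count after a week, and a drug that reduces both integration and expression may seem not to reduce integration at all. In both examples, elapsed time changes whom you are measuring.

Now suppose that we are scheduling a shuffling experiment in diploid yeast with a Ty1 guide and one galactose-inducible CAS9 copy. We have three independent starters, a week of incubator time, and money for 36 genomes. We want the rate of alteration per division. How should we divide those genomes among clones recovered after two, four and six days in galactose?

Notice that every sample has to live through prolonged harm. Lineages that switch the harm off will be overrepresented, and their exposure ends before ours does. Our load is cutting, and our counterparts of the unmarked yeast and silent infections are cells without CAS9. Divide their alterations by six days of divisions, and you will make Cas9 look feeble.

Might they have no alterations at all? Analogy can't tell you that. In this system, on modest evidence, survivors have mostly lost CAS9 and still average about three. Probably the cutting makes a few changes, removes the gene, and so stops. A few hours of induction yields about three as well, with over 75% survival against roughly 0.1%.

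So replace the schedule. Pulse each starter for two to four hours, move to glucose, remove the guide plasmid, and sequence twelve clones apiece. Divide events by clones, assuming one division, and report the rate as approximate, since Cas9 may linger.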